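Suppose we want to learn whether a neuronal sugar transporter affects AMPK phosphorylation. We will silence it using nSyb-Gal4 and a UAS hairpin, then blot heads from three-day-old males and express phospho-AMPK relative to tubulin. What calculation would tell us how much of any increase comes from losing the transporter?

Divide by the signal from a non-targeting hairpin driven by nSyb-Gal4 and blotted alongside. To see why, model the knockdown signal as baseline × construct effect × gene effect. Driver-only flies supply just the baseline, so dividing by them leaves both effects mixed. In these heads, the construct effect alone is about twofold, even without a fly target. The non-targeting flies supply baseline × construct effect, so dividing by them approximately isolates the gene effect. A ratio near one leaves the question open. Credit the transporter only when the ratio clearly exceeds one.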